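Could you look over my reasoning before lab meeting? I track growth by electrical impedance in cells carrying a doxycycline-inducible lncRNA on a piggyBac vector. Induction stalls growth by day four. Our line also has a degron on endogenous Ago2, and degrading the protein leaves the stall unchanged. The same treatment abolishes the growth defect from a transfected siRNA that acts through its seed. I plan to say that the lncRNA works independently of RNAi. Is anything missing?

You need a control that the cells transcribe themselves. Losing Ago2 can stop a transfected siRNA while vector-expressed shRNAs keep working in the same cells. Seed repression requires no slicing, so other Argonautes can carry it out.

Put two known seed-acting shRNAs and a scrambled hairpin into comparable inducible piggyBac vectors. Match the lncRNA's selection, induction and degrader schedule, and confirm expression. With and without Ago2, compare each shRNA's impedance trace with scrambled, and the lncRNA's with empty vector.

Read the shRNA wells first. If Ago2 degradation restores their growth while the lncRNA wells still stall, you have evidence against RNAi. If they stay inhibited, your system cannot exclude RNAi, although that is no evidence for it either. In that case, remove Ago1 and Ago3 too, measure Ago4, and repeat the controls.

Labs have had mixed results with this delivery effect, so let those wells tell you whether your line shows it. At lab meeting, say that Ago2 is not required in these cells and that RNAi remains possible.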